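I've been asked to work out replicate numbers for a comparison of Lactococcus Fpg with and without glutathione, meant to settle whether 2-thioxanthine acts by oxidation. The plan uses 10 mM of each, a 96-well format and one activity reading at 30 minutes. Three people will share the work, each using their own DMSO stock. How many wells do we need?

Before calculating power I need an effect size, and this design samples a cumulative process near its finish. Two quite different rates can leave almost identical totals by then. Replication would only measure a tiny gap more precisely.

What gap would we get? Equimolar glutathione slows zinc loss twofold at most. If the unprotected rate were 0.2 per minute, we'd lose virtually all the zinc without it and 95% with it. We could easily call that no protection, and hence no oxidation.

Nor can I treat the three stocks as one reagent. The active species is a disulfide formed in DMSO, and the pure thione does nothing at 400 µM, so apparent operator scatter might really be dose.

I'll ask for a redesign, since feeble rescue is compatible with oxidation. Each stock gets LC-MS, and everyone uses one characterised batch, with fresh, DMSO-free compound as a comparator. We'll follow zinc release from 5 µM enzyme with 100 µM PAR indicator, EDTA-free, at 500 nm for an hour. The arms will be no reductant, equimolar glutathione and fivefold excess TCEP over compound. I'll set replicate numbers from the scatter in pilot rate constants.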